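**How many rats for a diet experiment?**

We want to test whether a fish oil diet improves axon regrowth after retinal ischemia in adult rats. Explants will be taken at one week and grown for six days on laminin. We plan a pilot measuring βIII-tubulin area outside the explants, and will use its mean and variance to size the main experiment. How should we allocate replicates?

**Best answer**

Your calculation rests on one marker meaning one cell type in damaged tissue. When a second population shares the marker, its behavior is mistaken for the first's, however many replicates you run. Immunologists meet this with anti-Ly6G, which is given to remove neutrophils but also lowers eosinophils in allergic lungs, probably directly, confusing which cell mattered.

Your pilot would overstate axon growth and give you the variance of a mixture. You might then detect, very precisely, a dietary effect on the wrong cells.

Ischemia causes more Müller cells and astrocytes to leave explants, and some express βIII-tubulin, so area can climb without axons increasing. Co-stain the pilot for the glial marker GFAP, and count only tubulin-positive, GFAP-negative fibers crossing a line 200 µm from the edge, blind to diet. Average five to eight attached explants per retina. Use the variation in those averages between rats to calculate how many animals you need.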